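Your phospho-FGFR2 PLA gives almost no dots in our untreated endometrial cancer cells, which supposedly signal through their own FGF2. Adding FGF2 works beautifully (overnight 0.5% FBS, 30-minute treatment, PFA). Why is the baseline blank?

My best bet is that the overnight starvation removes the signal you want to measure. Endometrial cancer cells can need serum to keep making FGF2, so a night in 0.5% FBS can silence the loop while the receptor still responds to added ligand. Changing the medium also discards accumulated FGF2. Your stimulated cells show only that the PLA works for a strong signal.

Alternatively, autocrine activation may be below your detection limit, since chronic signaling can leave few receptors phosphorylated at once. The cells may also lack an FGFR2 loop, because they release little FGF2 or it acts through FGFR1.

To separate these, compare your starved cells with cells left in unchanged 10% FBS medium for 48 to 72 hours, reaching about 80% confluence. Some cell types keep their FGF loops without serum, so check yours by staining unstimulated wells for FGF2 in both conditions. Run each with and without an FGFR inhibitor, such as 100 nM PD173074 for one to two hours, spiked into the existing medium. Keep your FGF2 positive control, fix immediately with minimal rinsing, and blot parallel wells for phospho-FRS2 and phospho-ERK. Count dots across z-stacks, since single planes miss sparse signals.

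If FGF2 staining and inhibitor-sensitive dots fade with starvation, work in full serum. Serum can also supply activating factors, so confirm the ligand by neutralization and its source by FGF2 knockdown. If only the blots respond, use FGFR2 siRNA to distinguish weak FGFR2 activity from another FGFR. If neither responds, check FGF2 expression and whether the inhibitor slows growth before assuming the loop exists.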